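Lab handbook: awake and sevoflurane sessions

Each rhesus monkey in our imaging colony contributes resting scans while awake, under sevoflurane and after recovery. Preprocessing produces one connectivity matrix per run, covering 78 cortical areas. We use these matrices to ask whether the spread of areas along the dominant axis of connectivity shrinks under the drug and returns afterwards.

Vary kernel and density widely, following a plan written beforehand.

1. Make cosine at 10% density your primary diffusion embedding, because the customary normalized angle at 10% can miss shrinking gradient range (maximum minus minimum).
2. Also run normalized angle at 10%, 50% and 90%. Keeping only eight connections per area may discard those that change with state.
3. Hold alpha at 0.5, since it matters little.
4. Compare sessions at matching settings, with connected graphs, because both affect range.
5. Report every variant's effect size and check that directions agree, since support for cosine remains thin.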